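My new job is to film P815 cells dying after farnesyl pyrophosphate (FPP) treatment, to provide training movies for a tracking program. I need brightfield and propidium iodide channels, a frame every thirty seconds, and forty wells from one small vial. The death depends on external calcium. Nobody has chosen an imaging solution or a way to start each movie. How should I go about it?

My instinct is to prepare a complete solution and drop in the stimulus. But a complete solution may contain something that makes the stimulus insoluble, and then part of each addition becomes debris. Needing two things for a response doesn't mean that they must arrive together.

FPP can precipitate where calcium is present, probably at the cost of delivery. In Tyrode's buffer I would need some 30–60 µg/mL, so I could empty the vial early, and perhaps film particles too. With lipid first in saline and calcium later, these cells are known to respond from 9–12 µg/mL, though the reason isn't settled.

So calcium will start each movie. I will wash twice in calcium-free PBS, put the cells in 80 µL of saline with dye, and add 20 µL of 5× FPP, trying final doses of 12 and 18 µg/mL. During a ten-minute wait I can focus, look for precipitate and confirm that nuclei remain dark. Then I will gently mix in 2 µL of 100 mM CaCl₂ and film for an hour.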